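Kidney cells lacking the protein Rac1 have too much active RhoA, a regulator of contraction, just before they divide. An extract of an ordinary culture can nevertheless look normal, since most of its cells are at other stages of the cycle.

Location can conceal as much as timing. In cells lining blood vessels, the protein DLC1 blocks Rho activation at the bottom membrane, while activity elsewhere keeps the cellular total high. In each case, the measurement blends an affected fraction with a larger unaffected one.

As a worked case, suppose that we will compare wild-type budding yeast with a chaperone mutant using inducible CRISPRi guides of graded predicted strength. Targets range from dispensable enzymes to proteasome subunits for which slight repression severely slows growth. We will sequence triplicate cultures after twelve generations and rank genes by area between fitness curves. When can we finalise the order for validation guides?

Area blends guide strengths as an extract blends stages or locations. If most proteasome guides deplete both strains completely, the weakest are the only fraction able to register extra sensitivity in the mutant. Such genes would score near zero and be left off the order. This happens in bacterial screens. In yeast it is a suspicion, which plotting fitness against strength will settle: look for curves that part only at the weak end.

The order should wait for a second score. Fit each curve with a free intercept, and calculate mutant minus wild-type fitness at zero predicted strength. Bootstrap both scores, including replicate variation, and report the union of their hits. Then order weak, strong and non-targeting guides for the important candidates. For a true weak-end hit, the weak guide should distinguish the strains while the strong one impairs both.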